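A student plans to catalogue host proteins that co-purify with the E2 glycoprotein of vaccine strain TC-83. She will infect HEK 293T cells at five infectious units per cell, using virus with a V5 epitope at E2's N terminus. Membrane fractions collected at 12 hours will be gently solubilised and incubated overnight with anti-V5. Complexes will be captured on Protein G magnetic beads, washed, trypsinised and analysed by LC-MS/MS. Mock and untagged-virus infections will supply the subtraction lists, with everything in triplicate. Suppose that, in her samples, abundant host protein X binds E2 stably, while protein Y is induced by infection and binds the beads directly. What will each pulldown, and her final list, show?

I'll start with how each protein could reach the beads. X needs a chain running from Protein G through anti-V5 to tagged E2. Y needs only to be present in the extract, which depends on infection. The mock lacks both E2 and induction, while the untagged infection supplies both but gives the antibody no epitope to capture.

Could the tag impair E2 enough that the two infections no longer match? For Y to escape subtraction, the tagged virus would have to induce considerably more of it than the untagged virus does. At five infectious units per cell, roughly 99% of cells should be infected at the outset, so differences in spread hardly matter at 12 hours. Alphavirus E2 also generally tolerates small N-terminal tags. A modest defect would most likely reduce the yield of E2 and leave plenty of Y in the control, and X's stable binding is already given. I don't see that changing either result.

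I also wonder whether X's abundance could put traces of it in the controls and get it struck off. That is possible if a single stray peptide counts as presence. But nothing here gives X an affinity for the beads or antibody, and washed carryover should be far below the amount recovered through stable binding to E2. Background would have to approach that specific recovery to hide it when the intensities are compared.

So I expect the tagged pulldown to contain E2, X and Y. The untagged pulldown will contain Y at a broadly similar level, with little or no E2 or X, because those complexes wash away. The mock will contain little or none of either host protein, apart from any basal Y. Her final list will keep X and correctly exclude Y, which the untagged infection removes even though mock subtraction alone would have let it through.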